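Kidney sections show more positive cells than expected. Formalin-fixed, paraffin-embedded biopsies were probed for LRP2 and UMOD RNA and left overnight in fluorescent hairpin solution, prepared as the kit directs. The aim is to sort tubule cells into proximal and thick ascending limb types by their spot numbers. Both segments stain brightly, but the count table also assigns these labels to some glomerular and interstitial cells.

Suspect nonspecific amplification from leaving 60 nM hairpins on overnight. Spots that appear without probes but vanish when hairpins are also omitted support this diagnosis. Repeat with tenfold less, using 1 µL of each 3 µM hairpin in 500 µL total (6 nM). Keep the 12 to 16 hour incubation, as shortening it makes genuine spots harder to distinguish from kidney autofluorescence. The size of the improvement is not established, so run neighboring sections at 6, 20 and 60 nM, each with a no-probe partner. Use the most dilute mix that preserves detection in the correct tubules.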